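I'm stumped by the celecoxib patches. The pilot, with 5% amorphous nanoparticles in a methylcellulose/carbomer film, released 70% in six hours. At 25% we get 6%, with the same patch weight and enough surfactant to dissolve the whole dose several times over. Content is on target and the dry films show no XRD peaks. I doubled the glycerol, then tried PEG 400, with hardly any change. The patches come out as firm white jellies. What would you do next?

I'd switch to a matrix that breaks up faster. My best bet is that the celecoxib crystallises once the patch gets wet: at high loading, amorphous particles can dissolve faster than drug escapes a persistent gel, so it supersaturates and precipitates inside. Dry XRD can't show that, and surfactant in the bath won't prevent it. It would explain getting less than half the pilot's mass from five times the drug. More plasticiser is unlikely to help.

Try hydroxypropyl or pregelatinised starch at the full 25%, with a 5% control, timing disintegration and comparing mg released. Recheck uniformity and storage crystallinity too.

The cause needs confirming, so pull your current patches at 30 minutes, two hours and six hours, alongside the 5% and a placebo. Examine thin slices between crossed polarisers and run XRD while they're still wet, since drying can create crystals. Whiteness alone proves little, as both particles and warm methylcellulose scatter light. Extract one spent patch in methanol to confirm the missing drug is there.

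If needles or celecoxib peaks appear even in the faster matrix, add a crystallisation inhibitor, ideally while making the particles. I'd compare HPMCAS and PVP K30, starting at one part polymer to two parts drug and taking it out of the matrix allowance. HPMCAS needs a roughly neutral medium to dissolve. If you use SDS, try polysorbate 80 too, because surfactants can change the crystallisation rate.

If it stays amorphous, the crowded particles may have fused into lumps. Run the same dose as fresh nanosuspension, and run a finely chopped patch. Fast release from both points to the gel barrier. If you need to keep a cellulose base, halve the carbomer, cast thinner and try low viscosity HPMC, but check that it disintegrates, since a lingering HPMC gel can fail the same way. If only the suspension is fast, suspect fusion and add more stabiliser or some trehalose before drying. If both are slow, investigate the particle batch.

Cast 10%, 15% and 20% films in your current matrix to find where release collapses. The fallback is a larger, thin patch just below that loading: if 10% still releases 70%, it would deliver nearly five times what you get now.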